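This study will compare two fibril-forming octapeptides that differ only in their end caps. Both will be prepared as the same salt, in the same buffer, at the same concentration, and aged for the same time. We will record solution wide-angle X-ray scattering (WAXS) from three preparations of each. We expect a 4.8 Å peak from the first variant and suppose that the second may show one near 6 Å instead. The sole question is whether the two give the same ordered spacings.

The analysis will use WAXS alone. A pattern with a 6 Å peak and none at 4.8 Å causes trouble when it is used to assign secondary structure, because short peptides can give that pattern while still forming β-sheet fibrils. Such an assignment would call for amide I infrared on the same preparation. Our question concerns only the spacings of identically prepared samples, and a new peak shows a difference whatever its source.

We will collect all patterns with the same geometry and exposure, making sure that aggregates are in the beam. After subtracting the matched buffer and capillary background, we will fit each peak position q and convert it using d = 2π/q. Spacings of 4.8 Å and 6 Å correspond to about 1.31 Å⁻¹ and 1.05 Å⁻¹. Variation among repeat preparations will show how closely positions can be compared.

Peaks will be listed by spacing, without structural labels. A reproducible 6 Å peak in only one variant will be reported as showing that the two give different ordered spacings.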